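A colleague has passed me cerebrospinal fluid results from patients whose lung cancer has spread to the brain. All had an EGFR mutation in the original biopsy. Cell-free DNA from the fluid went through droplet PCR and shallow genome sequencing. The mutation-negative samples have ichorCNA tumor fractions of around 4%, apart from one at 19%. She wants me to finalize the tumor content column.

I am tempted to enter zero for every negative, but missing one mutation puts no ceiling on tumor DNA. The cluster at 4% could be an estimator plateau. That happens in some plasma datasets, and I must check whether it happens here. I will measure our floor using tumor-free fluid kept outside the reference panel and patient fluid independently known to have low burden. Anything within that range gets marked unquantifiable. If 19% stands well clear, I will keep it as plausibly real and look for matching copy number changes in the biopsy.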